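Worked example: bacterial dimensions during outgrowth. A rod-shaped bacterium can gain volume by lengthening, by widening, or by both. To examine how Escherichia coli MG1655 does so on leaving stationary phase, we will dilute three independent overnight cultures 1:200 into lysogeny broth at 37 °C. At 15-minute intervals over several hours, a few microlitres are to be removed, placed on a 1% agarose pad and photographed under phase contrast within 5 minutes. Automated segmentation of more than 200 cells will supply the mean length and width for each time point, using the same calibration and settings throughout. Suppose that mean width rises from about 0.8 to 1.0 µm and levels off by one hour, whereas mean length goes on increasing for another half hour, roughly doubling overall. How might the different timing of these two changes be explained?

Since each time point uses different cells, the first thing to consider is whether the means could move without individual cells changing shape. That would require a changing mixture, such as a wide subpopulation outgrowing a thin one. But most cells from an ordinary overnight culture resume growth promptly, and the first hour allows few divisions, so selection is too slow to produce a 25% rise in mean width. Removing a few microlitres hardly disturbs the culture, and five minutes on a pad is short beside the half-hour gap. Mean length does depend on when cells divide, but that is part of the biology you are measuring.

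A 0.2 µm change is also near the scale of optical blur, so segmentation deserves a thought. However, edges can be located more precisely than two objects can be resolved. Changing cell contrast might shift widths by a few hundredths of a micrometre, which is unlikely to create either the widening or its earlier plateau.

The likeliest explanation is therefore that the two dimensions are controlled by different processes. Width is set by how MreB and the associated enzymes build the side wall. When nutrients return, volume growth initially outpaces envelope synthesis, favouring a wider cell with less surface per unit volume. As wall synthesis catches up, width settles at the value suited to rich medium. Mean length instead reflects the balance between elongation and division. Cells elongate soon after dilution, but division must wait for chromosome replication, segregation and assembly of the FtsZ-based septum, and fast-growing cells divide at a larger size. Length thus keeps rising until division catches up, here at about 90 minutes. Overall, volume increases roughly threefold, first through both widening and lengthening, then through lengthening alone.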